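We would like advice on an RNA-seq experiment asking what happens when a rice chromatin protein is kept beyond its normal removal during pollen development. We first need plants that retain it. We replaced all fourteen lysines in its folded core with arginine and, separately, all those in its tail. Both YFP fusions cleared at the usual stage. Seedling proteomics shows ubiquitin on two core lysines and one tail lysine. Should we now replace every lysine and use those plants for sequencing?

Postpone the sequencing and make mutants with fewer changes. Your core construct may contain exactly the substitution you need, with its effect cancelled by the other thirteen. A lysine-free protein, or one with lysines added back to it, runs the same risk, and extra lines cannot repair a flaw in the construct. Evidence for such masking is narrow and its mechanism is unproven, so test the core directly.

1. Put the three seedling sites first, even though they come from another tissue. Conservation and surface exposure are weaker guides for choosing reserves.
2. Starting from wild type, make the three single mutants and the triple. This step matters most, because it retests the core sites, alone and alongside the tail site, while barely altering the fold.
3. Compare brightness with wild type before clearance and in cells that normally keep the protein. Include your old constructs. Loss of an already faint signal means little, although normal brightness does not rule out masking.
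4. Use an inducible promoter, because a stabilized variant could abort the pollen you hope to collect. In each independent line, count the fraction of stage-matched cells that retain YFP. Distrust persistence seen in only a few lines.
5. If the triple persists, compare the suspected site alone with the other two together. Persistence with only the single change localizes the effect. If all singles fail, try small combinations in case the sites are redundant.
6. Confirm normal localization, and measure recovery after photobleaching to check that the variant is not simply binding chromatin more tightly.

Then sequence the least altered variant that persists consistently, with identically induced wild-type fusion plants as the control. You would need direct biochemical evidence from those cells before calling the residue a ubiquitin acceptor in pollen.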